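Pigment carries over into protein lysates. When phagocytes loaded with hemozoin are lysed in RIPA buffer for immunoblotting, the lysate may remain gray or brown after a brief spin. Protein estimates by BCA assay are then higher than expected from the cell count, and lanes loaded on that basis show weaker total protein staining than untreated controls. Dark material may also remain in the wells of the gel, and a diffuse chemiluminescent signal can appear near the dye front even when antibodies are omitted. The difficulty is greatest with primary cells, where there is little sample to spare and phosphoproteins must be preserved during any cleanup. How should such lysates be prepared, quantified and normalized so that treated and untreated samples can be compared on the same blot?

Remove the pigment while the lysate is cold, before adding sample buffer, and normalize to total protein on the membrane. Carryover explains all three artifacts, since hemozoin inflates BCA readings, lodges in wells and releases heme that reacts with ECL substrate.

1. Wash equal cell numbers in cold PBS and lyse for 15 minutes on ice in 50 to 100 µL RIPA per million cells, with protease and phosphatase inhibitors. Avoid sonication, which disperses pigment.
2. Spin at 16,000 to 20,000 g for 15 minutes at 4 °C, transfer the supernatant and repeat. If it stays gray, try a low-binding 0.1 µm spin filter. Treat controls identically.
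3. Run a micro-volume BCA, subtracting a lysate blank prepared without the copper reagent. If color persists or sample is scarce, load equal cell equivalents instead.
4. Heat only the cleared supernatant in sample buffer, and run the dye front off if your target's size allows.
5. Image a total protein stain before blocking, and express each phosphoprotein relative to its own total protein. Near-infrared fluorescent secondaries avoid the ECL artifact.

Hemozoin can adsorb proteins, so first spike half of a spare untreated lysate with pigment, clear both halves and compare your target. If it is depleted, lyse directly in SDS buffer, clear at room temperature and load by cell number.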